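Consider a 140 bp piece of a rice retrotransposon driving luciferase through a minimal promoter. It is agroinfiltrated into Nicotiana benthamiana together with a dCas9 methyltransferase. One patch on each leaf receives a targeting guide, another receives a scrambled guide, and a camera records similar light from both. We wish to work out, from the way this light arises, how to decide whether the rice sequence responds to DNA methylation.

Model light as leaf factor × binding factor × f(m), where m is methylation. If the host already saturates m, a methyltransferase changes nothing, whatever f is. We must therefore lower m with dCas9-TET1, trying guides singly, including a central one.

Within-leaf targeting/scrambled ratios cancel the leaf factor. Dividing the active-TET1 ratio by the dead-TET1 ratio cancels binding, leaving R = f(lowered m)/f(baseline m). Thus R below one means methylation supports activity, and R above one means repression.

Evidence for saturation is indirect, so check by bisulfite sequencing. If it holds, test added methylation in methylation-free budding yeast.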